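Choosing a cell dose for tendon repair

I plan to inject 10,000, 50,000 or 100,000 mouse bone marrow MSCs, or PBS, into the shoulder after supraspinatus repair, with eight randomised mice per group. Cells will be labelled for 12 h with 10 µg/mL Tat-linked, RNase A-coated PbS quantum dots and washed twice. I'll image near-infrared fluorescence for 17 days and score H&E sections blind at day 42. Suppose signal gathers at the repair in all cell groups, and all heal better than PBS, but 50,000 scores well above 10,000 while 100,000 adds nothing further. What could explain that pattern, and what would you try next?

Your histology scale is the first thing I'd consider. Many tendon scores were built for degenerating midsubstance and rely on cellularity and fibre alignment, whereas your repair must rebuild a tendon-to-bone insertion. H&E could miss further gains in fibrocartilage or strength. Still, it separates your lower doses, so a scoring ceiling is persuasive mainly if the 50,000 group already scores near the maximum.

I also wondered about the label, since Tat carries lead and RNase into the cells. But each cell gets the same exposure at every dose, and the total lead transferred after washing should be tiny. Toxicity is unlikely to cancel the benefit of doubling the dose. The dots can persist in debris and macrophages, though, so signal at the repair doesn't establish how many MSCs remain alive.

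The likeliest explanation is a real plateau. A mouse repair is tiny and poorly perfused, so extra cells may leak away or die, or the host response to their secreted factors may already be saturated. I'd take 50,000 forward, bracket it with 25,000 and 100,000 at constant volume, and add load-to-failure testing and a fibrocartilage stain. An early live-cell readout, such as luciferase, would separate the explanations: similar live numbers at the upper doses suggest limited retention or survival, while more live cells without better healing suggest saturation.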